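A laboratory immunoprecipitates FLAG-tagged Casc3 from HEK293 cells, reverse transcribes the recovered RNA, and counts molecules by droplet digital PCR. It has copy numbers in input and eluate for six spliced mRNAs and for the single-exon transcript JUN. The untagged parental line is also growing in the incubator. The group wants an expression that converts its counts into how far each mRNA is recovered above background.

Start with how a molecule reaches the eluate. Of N copies of a transcript entering the immunoprecipitation (IP), a fraction s is captured through Casc3 and a fraction b sticks nonspecifically. At low recovery, the eluate holds about N(s + b) copies. The enrichment we want is therefore E = (s + b)/b.

Dividing a target's recovery by that of JUN gives E if JUN has the same b and its s is zero. Splicing deposits the exon junction complex, which makes zero tempting. Yet Casc3 and eIF4A3 crosslink above control levels to intronless RNAs as a class. If JUN is recovered at k times background, then even with equal stickiness the ratio is (s + b)/(kb) = E/k. A k of two halves every enrichment, however precisely the droplets are counted.

We therefore need b for each transcript itself.

1. Save inputs, then run identical anti-FLAG IPs on tagged and parental lysates. Without the fusion, s is zero.
2. Count every amplicon in every fraction, with no-RT controls. Include JUN and one or two other intronless mRNAs as a potentially weakly bound class.
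3. After correcting for dilutions, calculate percent input = 100 × f × IP copies / input copies, where f is input volume divided by lysate volume per IP. Use each line's own input.
4. Calculate E = tagged percent input / parental percent input. Report both recoveries and analyze log E across biological replicates.
5. Where parental counts fall below the quantification limit, substitute that limit and report E as a lower bound. Compare targets by percent input, since small denominators are unstable.

Nothing in this derivation fixes k. Findings vary between laboratories, and some intronless RNAs appear negative in qualitative assays, so k may be close to one here. Accept JUN as a negative only if its recovery is near the parental value and does not fall after confirmed depletion of the tagged protein.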